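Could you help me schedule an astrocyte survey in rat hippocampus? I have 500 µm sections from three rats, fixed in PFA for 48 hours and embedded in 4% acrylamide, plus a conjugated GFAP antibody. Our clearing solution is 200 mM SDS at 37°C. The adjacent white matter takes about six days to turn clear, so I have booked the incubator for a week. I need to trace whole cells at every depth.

Plan provisionally on two days, even if the white matter stays cloudy. In comparable mouse sections, antibodies label best after one to two days and reach less far by three, probably because SDS damages epitopes.

Reports are mixed, so verify this in rat. Clear neighboring sections from each animal for one, two or three days, stain for 20 hours, and image identically. For every plane, subtract background from mean astrocyte intensity. Pick the duration where this signal halves deepest, provided brightness holds up, and confirm central labeling before tracing.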